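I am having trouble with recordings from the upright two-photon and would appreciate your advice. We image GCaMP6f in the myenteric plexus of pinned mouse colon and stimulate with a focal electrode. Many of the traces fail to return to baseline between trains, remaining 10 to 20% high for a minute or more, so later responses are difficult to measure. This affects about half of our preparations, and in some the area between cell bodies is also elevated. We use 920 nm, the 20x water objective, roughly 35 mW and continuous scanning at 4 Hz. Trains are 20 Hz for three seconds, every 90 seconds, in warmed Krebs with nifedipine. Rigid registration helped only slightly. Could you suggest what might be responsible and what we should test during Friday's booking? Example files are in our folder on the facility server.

My best bet is that the trains are driving prolonged calcium rises in neurons and their processes, plus glia if your driver labels them. Photodamage and axial movement, which rigid 2D registration cannot fix, come next. I haven't seen the server files, but these tests on fresh ganglia should separate the causes:

1. Scan for five minutes without stimulation. A rising baseline at stable focus implicates the laser, so try 15 to 20 mW and shutter between trials.
2. Give one train, then take single frames every 15 seconds for five minutes. A persistent tail at stable focus points to stimulation. Try 10 to 20 Hz for one second, every three to five minutes, at the lowest reliable current. Place the electrode on a connective away from the imaged ganglion, since varying proximity could explain the differences between preparations.
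3. Take quick z-stacks before and after a train. If refocusing restores baseline, pin more tightly and use fresh, light-protected nifedipine. Adding 1 µM atropine helps, but also alters muscarinic transmission.

If you need the original train, wait for full recovery between repeats. For existing recordings, measure each response from the extrapolated preceding decay, divide by the initial resting fluorescence, and exclude cells that stay bright and stop responding.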